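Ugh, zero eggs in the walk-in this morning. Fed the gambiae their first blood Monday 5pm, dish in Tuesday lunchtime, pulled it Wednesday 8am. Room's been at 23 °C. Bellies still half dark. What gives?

You were almost certainly just too early. Wednesday 8am was only 39 hours after the feed, and half-dark bellies mean they're still digesting. Gambiae need two to three days to mature eggs at 27 °C, and more like three to four at 23 °C.

Keep sugar available and put a fresh dish in before lights-off on Thursday, then again on Friday and Saturday. They're ready when the abdomen is swollen and pale, with at most a sliver of dark blood. Wet filter paper over shallow water in a dark dish works well, and two or three dishes are easier to find in a walk-in. If the floor is shiny, put the dishes near where females rest and keep a dim lamp aimed at them overnight, or eggs may end up on the floor.

If they clear the blood but turn slim, feed them again and collect three to four days later, since first-timers, especially small ones, often need two meals to make a batch. If they look gravid but you have nothing by Saturday, check about ten spermathecae for sperm, because virgins rarely lay. Add males if they're unmated, or move 20 into a small cage with a dish if they're mated.

For a quicker turnaround next time, run the room at 27 °C and 70 to 80% humidity, and a Monday feed should give you eggs on Wednesday and Thursday nights.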